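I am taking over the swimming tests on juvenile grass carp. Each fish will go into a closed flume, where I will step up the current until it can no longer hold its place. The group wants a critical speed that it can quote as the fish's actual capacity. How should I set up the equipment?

First I must size the section so that a fish fills about 2% of it, which means an area of (π × body depth × body width / 4) / 0.02. Simply staying under 10% with space for the tail won't do. These juveniles come out almost a quarter slower at 9% than at 2%, and the standard correction gives back only about a fifth of the deficit. Anything tighter, starting below 5%, would need validating against the 2% size. I'll set up the roomy section, six body lengths long, with straightened, even flow.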